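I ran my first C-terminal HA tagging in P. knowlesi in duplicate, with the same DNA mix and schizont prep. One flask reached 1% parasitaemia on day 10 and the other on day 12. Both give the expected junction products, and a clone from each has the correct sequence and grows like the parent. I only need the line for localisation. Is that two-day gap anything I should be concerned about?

No, a two-day gap between duplicate transfections is normal. Only a small number of parasites take up the DNA and survive selection, so modest differences in the pulse, handling or early invasion shift the day they reach 1%. P. knowlesi multiplies roughly three- to fourfold per 27-hour cycle in culture, so your gap is less than two cycles. Correct sequence and normal growth are what matter, and you have both in two independent clones.

Freeze a few vials of each and go on to the localisation, using one as your working line and the other to confirm the pattern. For the first staining:

- Run the untagged parent alongside, with identical antibody dilutions and exposures, to show what background looks like.
- Use a mixed-stage culture unless you know when the protein is expressed, since the signal may be confined to part of the cycle.
- Start with 4% paraformaldehyde, 0.1% Triton X-100 and a 3% BSA block, then try cold methanol or acetone on smears if the signal is weak.
- Do an anti-HA western if you can, to check that you're imaging a protein of the expected size.

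If both clones show the same pattern and the parent is blank, you can use either for the final images.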